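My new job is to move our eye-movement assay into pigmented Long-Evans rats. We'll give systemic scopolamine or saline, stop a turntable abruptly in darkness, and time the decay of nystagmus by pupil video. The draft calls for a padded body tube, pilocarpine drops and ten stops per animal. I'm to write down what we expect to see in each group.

Poor iris contrast is the familiar worry with rats, but these are pigmented, so I can leave that aside.

What bothers me is that we'd be stimulating a receptor for technical reasons while blocking it for scientific ones. The technical step is then likely to give way wherever the blocker is present.

In mice, scopolamine reportedly leaves pilocarpine unable to keep the pupil small enough to track. Rats also have a muscarinic sphincter, so I suspect we'll get clean saline traces and patchy drug traces. Losing the faint tail of the nystagmus could masquerade as faster decay. I can't predict the true effect from this.

I'll first check pupil diameter and lost frames in a few scopolamine-treated rats in darkness. If pilocarpine falls short, I'll add brimonidine 0.2%/timolol 0.5% to damp the adrenergic dilator, giving it at injection and the pilocarpine five minutes later. That should narrow the pupil, but the method comes from mice, so I must find the smallest effective dose while watching for sedation and a slowed heart. If it holds tracking, both groups will get both drops.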